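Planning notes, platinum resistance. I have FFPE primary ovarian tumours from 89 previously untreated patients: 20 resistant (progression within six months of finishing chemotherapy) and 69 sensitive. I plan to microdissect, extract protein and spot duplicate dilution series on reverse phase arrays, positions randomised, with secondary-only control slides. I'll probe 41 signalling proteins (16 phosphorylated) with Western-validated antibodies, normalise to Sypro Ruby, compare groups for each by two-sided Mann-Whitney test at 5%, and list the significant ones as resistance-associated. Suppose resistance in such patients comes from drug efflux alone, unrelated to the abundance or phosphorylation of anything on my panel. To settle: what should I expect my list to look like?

Let's start with what the supposition does to our data. If efflux alone causes resistance and is unrelated to the panel, then for every protein our 20 resistant and 69 sensitive tumours come from the same distribution. We are running 41 tests in which the null hypothesis is true, and each has about a 5% chance of passing.

How much does that matter? We multiply 41 by 0.05 and get about two hits. With independent tests, the chance of an empty list is 0.95 to the power of 41, or about 12%, so we would find something roughly 88% of the time. Signalling proteins tend to move together, particularly phosphorylated and total forms of the same protein. That leaves the average near two, but makes both an empty list and a larger cluster more likely. A cluster could look persuasively like a pathway.

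Do our controls rescue us? Randomised positions, validated antibodies and Sypro Ruby normalisation help us measure these tumours accurately. However, the chance differences lie in which patients we happened to sample, so duplicate spots or a repeat array would largely reproduce them. We might also wonder about phosphate loss before fixation, but that would have to differ systematically between the groups to add false hits, and nothing here suggests that it does.

So we should expect a short list, averaging about two proteins and usually between zero and five, all of them false positives. They could point in either direction, most will have P values between 0.01 and 0.05, and each has only about a 5% chance of passing again in new patients. We should report all 41 comparisons with Benjamini-Hochberg adjustment, or use a Bonferroni threshold of about 0.0012, and confirm any survivor in an independent cohort before calling it resistance-associated. After correction, our list should be empty about 95% of the time.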